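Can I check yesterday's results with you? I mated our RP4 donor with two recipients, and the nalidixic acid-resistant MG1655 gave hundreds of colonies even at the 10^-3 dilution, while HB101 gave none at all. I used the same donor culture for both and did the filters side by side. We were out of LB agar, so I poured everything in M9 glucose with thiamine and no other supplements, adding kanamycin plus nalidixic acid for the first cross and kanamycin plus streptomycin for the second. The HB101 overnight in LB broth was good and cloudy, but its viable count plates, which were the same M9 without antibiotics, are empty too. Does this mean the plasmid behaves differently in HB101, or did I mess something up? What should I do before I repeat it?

It's the medium. HB101 needs proline and leucine as well as thiamine, so it can't grow on the M9 you poured, whereas MG1655 needs no amino acids. The empty viable count plates give it away, since even unselected HB101 couldn't grow. That cross tells you nothing about transfer yet, and HB101 is normally a good RP4 recipient.

For the repeat, I'd do the following:

- Use LB agar if you can, or add 15 g/L agar to your LB broth recipe. Kanamycin at 50 µg/mL and streptomycin at 100 µg/mL are usual.
- If you stay with M9, keep the thiamine and add L-proline and L-leucine at about 50 to 100 µg/mL each, including in the count plates. Allow two days at 37°C. Casamino acids at 0.2% also work.
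- Plate each parent alone on the selective medium, where neither should grow. This matters especially if your donor is an auxotroph, because M9 could have hidden streptomycin resistance that would let it through on LB.
- Streak HB101 on an antibiotic-free plate from the new batch to confirm that it grows.
- Plate dilutions down to 10^-5 or 10^-6, since RP4 transfers efficiently. If you want to compare frequencies per recipient, repeat both crosses together on the same medium.

If yesterday's HB101 mating suspension is still in the fridge, replate it on the corrected medium. You'll probably recover transconjugants without another mating, although the counts won't be reliable enough for a comparison.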